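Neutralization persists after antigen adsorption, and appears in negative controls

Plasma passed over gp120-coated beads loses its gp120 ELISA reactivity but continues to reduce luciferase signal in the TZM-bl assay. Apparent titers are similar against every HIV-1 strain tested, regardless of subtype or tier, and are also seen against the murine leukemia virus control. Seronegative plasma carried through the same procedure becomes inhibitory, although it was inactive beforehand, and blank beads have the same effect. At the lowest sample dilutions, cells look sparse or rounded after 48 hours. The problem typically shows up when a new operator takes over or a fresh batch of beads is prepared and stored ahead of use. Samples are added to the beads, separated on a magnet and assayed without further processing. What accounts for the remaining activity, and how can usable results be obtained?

The remaining activity is most likely cytotoxicity from something carried over with the beads, usually sodium azide or another preservative in the storage buffer. Damaged cells make less luciferase, which mimics neutralization of every virus. Activity from blank beads and seronegative plasma rules out an antibody explanation.

The causes and remedies, in order of likelihood, are as follows:

1. Storage buffer was not washed out. Immediately before use, wash beads at least three times in 1 mL of sterile, preservative-free PBS and once in culture medium. Transfer them to a fresh tube and remove all liquid before adding plasma. Residual detergent or coupling reagents are removed the same way.
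2. Stored beads are contaminated, particularly if kept in BSA without preservative. Look for turbidity or microbes in the wells, discard affected batches and prepare new beads aseptically.
3. Beads are carried into the assay. Repeat the magnetic separation in a fresh tube, then pass the sample through a low-binding 0.22 micron spin filter. Filtration will not remove azide.

To distinguish these without using plasma, incubate medium with blank beads as currently prepared and with thoroughly washed beads. Add each supernatant, filtered and unfiltered, to cells without virus, alongside diluted storage buffer, and measure viability at 48 hours. Toxicity that survives filtration but disappears with washing indicates buffer carryover. Toxicity removed by filtration indicates particles or microbes.

Samples already processed can often be rescued with a 7 to 40 kDa spin desalting column or dialysis against PBS, followed by sterile filtration. If toxicity persists, purify IgG on protein G. Treat the input and blank-bead samples identically and correct for dilution.

Affected titers should be discarded, since background subtraction is unreliable. Accept a repeat when cells look healthy, processed seronegative plasma and murine leukemia virus controls are negative, and blank-bead titers are within about twofold of input. Writing the washes into the protocol prevents recurrence when operators change.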